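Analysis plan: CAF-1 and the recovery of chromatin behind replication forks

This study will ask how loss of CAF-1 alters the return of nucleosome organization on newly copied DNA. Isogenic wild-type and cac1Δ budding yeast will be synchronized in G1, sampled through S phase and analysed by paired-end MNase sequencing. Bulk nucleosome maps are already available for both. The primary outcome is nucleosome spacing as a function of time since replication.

Labelling. Neither strain will receive EdU. A dose tolerated by wild type can activate the checkpoint and severely hinder replication in cac1Δ, so identical treatment would confound genotype with stress. This concern rests on qualitative evidence, and any later use of EdU will require S-phase and checkpoint controls with and without label.

Both strains will instead be grown to uniform density with ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate, which leave DNA chemistry unchanged. Alpha-factor arrest will last 90 minutes in heavy medium and 60 in light, followed by release into light medium at 23°C.

Separation. Samples fixed between about 33 and 80 minutes will be digested, and their DNA resolved on CsCl gradients. Heavy-light (replicated) and heavy-heavy (unreplicated) pools will be sequenced from every digest.

Analysis. Early heavy-light reads must peak at origins and spread comparably in both genotypes. DNA age will be the one-sided distance from isolated origins holding half the reads, divided by 1.6 kb/min. Promoter-aligned peaks will be compared between pools, with spacing verified from dinucleosome lengths. We will draw no conclusions about DNA younger than about five minutes.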